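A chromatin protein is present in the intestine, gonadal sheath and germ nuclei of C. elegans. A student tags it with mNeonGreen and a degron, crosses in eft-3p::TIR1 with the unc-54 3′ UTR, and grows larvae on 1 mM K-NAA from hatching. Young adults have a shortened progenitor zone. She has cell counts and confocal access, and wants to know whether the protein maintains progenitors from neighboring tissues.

Measure the protein in germ cells, then compare germline-only with single-tissue depletion.

The counts reflect losses wherever TIR1 is active. This nominally somatic driver can strongly deplete germline targets, so either pool could explain them. Omitting auxin or TIR1 relieves both losses and cannot separate them. Evidence is limited and mixed across labs, so check your own target.

Fluorescence is background plus a signal proportional to protein. Subtracting background and dividing by an undepleted signal therefore gives:

Fraction remaining = (test − background)/(reference − background).

Background comes from untagged worms carrying the driver and an independent germline marker. The reference is tagged worms without TIR1, since untreated siblings may already be depleted. Use the marker to find the gonad's middle plane, and average about three distal regions. Measure every driver with and without auxin, matching dose, duration and stage.

If sun-1p::TIR1 shortens the zone, the protein has a germline role. If equally deep or deeper germline depletion does nothing, that loss alone is insufficient. Shortening with ges-1p or lim-7p, with germline protein preserved, supports somatic action. Cross-check using germline-restricted versus whole-animal RNAi.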